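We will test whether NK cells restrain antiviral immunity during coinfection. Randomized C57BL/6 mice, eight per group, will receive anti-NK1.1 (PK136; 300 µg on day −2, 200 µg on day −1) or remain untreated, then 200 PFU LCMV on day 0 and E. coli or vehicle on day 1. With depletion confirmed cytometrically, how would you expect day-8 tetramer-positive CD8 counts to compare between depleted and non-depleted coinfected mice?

Let's list what our depleted mice get that the controls don't: two injections, 500 µg of mouse IgG2a, and any contaminants in it. Could that antibody load alter T cells through Fc receptors? A mouse already carries milligrams of IgG, and the broad immunomodulation of immunoglobulin therapy takes tens of milligrams per mouse. Coated NK cells will engage phagocytes, but their clearance is largely over before infection. With a low-endotoxin preparation, contaminants and handling should also be small beside LCMV and E. coli. An isotype control would be tidier, but we are unlikely to get a severalfold change in T cells from these effects.

What else does PK136 bind? It recognizes NKT cells and some activated CD8 cells, and it will persist through the week. Losing those CD8 cells would slightly lower our counts, working against the expected rise. NKT loss limits how strictly we can credit NK cells alone. Bound antibody also masks NK1.1, so we should confirm depletion with NKp46 or CD49b on CD3-negative cells.

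Now we follow the biology. Bacterial products arriving on day 1 should further activate NK cells just as antiviral T cells are being primed, and activated NK cells can kill those T cells or curtail their help.

We should therefore expect higher day-8 tetramer-positive CD8 counts in depleted coinfected mice, at a rough guess around twofold, recovering toward LCMV-only levels. A smaller depletion effect in the vehicle groups would show that coinfection strengthens the restraint.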